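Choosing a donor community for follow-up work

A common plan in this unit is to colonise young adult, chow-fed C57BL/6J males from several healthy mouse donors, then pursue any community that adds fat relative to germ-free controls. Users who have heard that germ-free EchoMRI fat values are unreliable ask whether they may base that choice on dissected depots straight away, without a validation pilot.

Every candidate is judged against germ-free controls, whose scanned fat drops inconsistently, by up to half, following death and caecum removal. That makes a poor baseline.

1. Adopt dissection without a pilot. Although not proven more accurate, it is workable and leaves out caecal contents, the probable culprit.
2. Remove caeca before handing carcasses over, because their size reveals the controls.
3. Have a blinded dissector weigh interscapular brown, inguinal white and visceral white fat, using fixed landmarks for consistency.
4. Choose communities on these weights, treating them as an adiposity index.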